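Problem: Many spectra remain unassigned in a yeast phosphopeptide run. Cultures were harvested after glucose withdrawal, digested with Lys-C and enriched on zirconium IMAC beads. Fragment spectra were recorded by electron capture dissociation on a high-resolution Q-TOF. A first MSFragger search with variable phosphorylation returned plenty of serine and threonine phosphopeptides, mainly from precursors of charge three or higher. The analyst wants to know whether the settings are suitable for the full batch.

A hasty diagnosis would blame the unassigned spectra on lost phosphate and discard a suitable search. Such loss matters in HCD at about NCE 35 and higher. Under those conditions most phosphoserine and phosphothreonine residues shed their phosphate, and searching only labile mass offsets gives the most matches.

These files were acquired by electron capture dissociation, which generally leaves phosphate attached to the fragments. A conventional search describes them correctly, so continue with the ordinary procedure.

1. Confirm that c and z ions are selected, since they are the main backbone products of this activation. Check that the enzyme is Lys-C and that the mass tolerances suit the instrument.
2. Leave 79.96633 as a variable modification on S, T and Y, allowing up to three per peptide. Fragments that retain this mass provide evidence for the sequence and the site.
3. Leave labile mode off and add no −18.01056 fragment remainder. That value represents phosphoric acid loss, which should be uncommon here.
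4. Validate the matches with Percolator and filter to 1% FDR. Do not loosen the threshold to reduce the unassigned fraction.
5. Localize with PTMProphet using the appropriate ion types and your normal settings. Count unique phosphopeptides and confident sites as well as matched spectra.
6. Open several accepted spectra and look for convincing backbone series in which fragments spanning the site carry the phosphate mass.
7. Inspect some unassigned spectra too. Doubly charged precursors often fragment poorly after electron capture, and changing how phosphate is searched cannot supply missing backbone ions.

If these checks are satisfactory, run the full batch with the existing settings. A hybrid search, which keeps variable phosphate and adds offsets, is also reasonable for electron-based data, but nothing described here requires it.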